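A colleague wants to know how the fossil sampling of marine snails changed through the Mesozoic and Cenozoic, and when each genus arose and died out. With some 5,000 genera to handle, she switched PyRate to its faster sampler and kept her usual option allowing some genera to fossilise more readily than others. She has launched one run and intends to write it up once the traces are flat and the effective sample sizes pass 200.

Those checks are insufficient, because they describe only where one chain has been. She has paired Gibbs sampling with Gamma heterogeneity (-mG), and at this scale another equally steady replicate could return very different preservation rates. How often this false convergence happens is unknown, and it cannot be corrected afterwards. I recommend restarting without -mG, which brings Gibbs estimates into almost exact agreement with standard Metropolis-Hastings. She should run ten age-randomised replicates, compare their preservation rates in every bin before combining them, and acknowledge that differences among lineages go unmodelled.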